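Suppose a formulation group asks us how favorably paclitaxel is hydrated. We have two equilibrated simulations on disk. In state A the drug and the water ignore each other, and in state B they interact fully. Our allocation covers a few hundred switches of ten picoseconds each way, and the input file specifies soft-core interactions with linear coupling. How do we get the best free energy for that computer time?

Picture the water as the drug materializes. It sits inside the soft core until late, then gets shoved out, and you pay in dissipated work. We want coupling that pushes harder whenever the water falls behind.

So keep your soft core, and mix the states by enveloping distribution sampling:

U = −(sβ)⁻¹ ln[(1−λ)exp(−sβU_A) + λexp(−sβ(U_B−E))], where β = 1/kT.

Measure the mean μ and standard deviation σ of ΔU = U_B − U_A at both ends, making sure singular overlaps don't dominate. Now come the two choices that matter. Move the target, E = (1−λ)μ_A + λμ_B, and make s negative, starting at −10kT/(|μ_A−μ_B| + 2σ_A + 2σ_B). Lingering water lifts ΔU above the target, the coupling strengthens, and the cavity opens early. With positive s, you would get the opposite response.

Ramp λ linearly in both directions, include the moving offset in the work, and add μ_B to your A-to-B Bennett estimate. Experience is limited to one force field, so run a linear pilot too and see whether dissipation really drops.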